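An enzymologist would naturally assume that if deleting a loop cripples a polymerase, the loop matters. But I read that the customary deletion in polymerase θ also takes a hinge arginine that touches the DNA primer. Sparing that residue leaves the fish enzyme roughly normal on a hairpin substrate.

My other reading concerns an inhibitor of the kinase S6K1 that lowers tubulin acetylation. I'd have blamed lost catalysis. Yet the drug also leaves the kinase heavily phosphorylated, and may thereby remove a form with a noncatalytic role. Both tools change more than their users intend.

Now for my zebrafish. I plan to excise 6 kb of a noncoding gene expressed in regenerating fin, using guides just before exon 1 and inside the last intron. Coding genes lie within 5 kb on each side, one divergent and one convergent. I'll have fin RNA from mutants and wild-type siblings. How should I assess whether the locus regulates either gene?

I'm also treating a removal as selective, when one piece of a molecule can serve several purposes. My loop is the noncoding gene, and my hinge would be any transcript end between the guides. RNA overrunning the gap could raise a neighbour's counts, or perhaps suppress it from the opposite strand, and I'd call that regulation. The evidence is thin and comes from mouse, so in fish this is a suspicion.

Unlike a hinge, these features can't be read off a structure, and annotation may miss them. My deletion could remove terminators on both strands, spare unlisted promoters and extend RNA even into the divergent gene. I'll make stranded libraries, map wild-type starts and ends, and plot both genotypes through both neighbours. Wherever mutant coverage fails to return to background, I'll test continuity by strand-specific RT-PCR before claiming anything about normal function.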